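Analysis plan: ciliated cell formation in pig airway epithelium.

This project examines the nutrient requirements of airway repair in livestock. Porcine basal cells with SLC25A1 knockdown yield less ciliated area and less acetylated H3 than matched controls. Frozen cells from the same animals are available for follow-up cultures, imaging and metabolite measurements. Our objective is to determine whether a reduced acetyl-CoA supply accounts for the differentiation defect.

Acetate plus ACSS2 would be the customary first choice, but it can worsen ciliation in export-deficient human airway cells, although ACSS2 increases total acetyl-CoA. Our primary contrast will therefore be ciliated area in SLC13A5-expressing knockdown cells with versus without citrate, paired by animal, after confirming citrate uptake. Partial recovery will count as support, whereas higher acetyl-CoA alone will not. Because substitution is uncertain in pigs, we will vary ACSS2 and acetate independently in control and knockdown cells, using two-sided tests. Failure there will not reject the hypothesis.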